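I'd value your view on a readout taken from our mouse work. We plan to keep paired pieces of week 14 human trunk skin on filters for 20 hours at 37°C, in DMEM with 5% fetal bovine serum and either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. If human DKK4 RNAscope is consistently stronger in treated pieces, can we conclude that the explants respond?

Readouts adopted from another animal can fail when the new tissue makes too little of the transcript. DKK4 has that problem in uncultured human fetal skin, where, for unknown reasons, even placodes stain at background.

Your question, however, concerns stimulated explants, under the very conditions in which human DKK4 becomes readily detectable. Expect weak signal from culture alone and clearly more with the ligands. Your paired vehicle pieces already account for the contribution of culture. So yes, a consistent increase would show that the explants respond to the treatment, and you can go ahead with DKK4 as your readout.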